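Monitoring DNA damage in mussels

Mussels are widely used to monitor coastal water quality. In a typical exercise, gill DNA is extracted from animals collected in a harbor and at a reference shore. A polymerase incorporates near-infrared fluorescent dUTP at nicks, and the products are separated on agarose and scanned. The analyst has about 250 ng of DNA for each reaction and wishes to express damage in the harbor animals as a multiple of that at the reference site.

The reliability of this comparison depends chiefly on purification between labeling and electrophoresis. Although the gel separates DNA from free nucleotide, the reagent may hold other fluorescent substances that migrate with the genomic band. Their light inflates both measurements and makes the sites seem more alike. Calibration cannot distinguish it from incorporated dye.

1. **Select the label.** Atto680-dUTP serves for 100–500 ng and is suitable here. Reserve the much brighter CF680R-dUTP for smaller amounts.

2. **Assemble two blanks.** Omit DNA from one and polymerase from the other, keeping the dye-dUTP at full strength.

3. **Purify before loading.** Apply each stopped sample and blank to a P30 gel-filtration spin column. Collect the DNA in the eluate, leaving small molecules in the column. Earlier values obtained by direct loading should be remeasured or regarded as upper limits.

4. **Qualify the batch.** Compare purified and unpurified blanks. A genomic-position band in the absence of DNA demonstrates comigrating impurities, and the enzyme-free blank additionally detects adsorbed material. Repeat purification if either persists. Columns may be omitted only when unpurified blanks are insignificant relative to the dimmest specimen.

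5. **Quantify.** Use D = (F − F₀)/(a × m), where D is dye per microgram, F is band fluorescence, F₀ is the enzyme-free reading, a is the slope of standards in that gel, and m is micrograms of DNA in the band. Determine m after purification to allow for uneven losses.

6. **Establish linearity.** Combine heavily nicked and reference DNA in graded proportions at one total mass, and confirm that D follows the proportion.

Report the harbor-to-reference ratio of D. Absolute counts require DNA of known nick density because multiple labels can enter at one break.

Experience with these impurities is narrow. On agarose, they appear consistently with CF680R-dUTP and in some batches of Atto680-dUTP. Assess other dyes, suppliers and gels by step 4.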